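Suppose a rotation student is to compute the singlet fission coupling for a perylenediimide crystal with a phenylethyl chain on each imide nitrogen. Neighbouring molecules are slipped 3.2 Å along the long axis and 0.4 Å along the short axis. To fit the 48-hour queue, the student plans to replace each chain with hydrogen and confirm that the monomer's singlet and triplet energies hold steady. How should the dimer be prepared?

1. Leave at least an ethyl group on every imide nitrogen. In perylenediimide dimers with this packing, cutting phenylethyl back to hydrogen or methyl lowers the computed coupling between the excited singlet and the triplet pair by about 40%. Ethyl comes within about a tenth of the full-chain value.
2. Orient each ethyl as the chain lies in the crystal, and preserve the slips and spacing, so that the model still represents your packing.
3. Do not approve the model on its excitation energies. They barely move on trimming, even when the coupling is badly wrong.
4. If you need better than a tenth, compute the capped and full-chain couplings at the same geometry and level. Lengthen the cap until they agree closely enough, since only the coupling itself reveals this error.
5. Make that comparison for any other packing you add. The cap's effect changes in size and direction with slip, so one correction factor cannot serve.

For the present crystal, submit the ethyl-capped dimer.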